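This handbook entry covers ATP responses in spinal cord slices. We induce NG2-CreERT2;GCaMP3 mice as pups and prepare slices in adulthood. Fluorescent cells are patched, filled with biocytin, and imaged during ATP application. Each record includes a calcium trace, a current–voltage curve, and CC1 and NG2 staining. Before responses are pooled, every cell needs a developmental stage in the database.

1. Enter linear, CC1+/NG2− cells as "differentiating (putatively premyelinating)," even in adults. That profile precedes myelination, and GCaMP3 grows faint with maturity, so the cells you can see are skewed toward earlier stages.
2. Record that selection used live fluorescence, so that nobody mistakes these responses for a survey of the whole lineage.
3. Add myelin basic protein (MBP) staining, with 1% Triton and four nights in primary antibody. Require stained myelin beside the cell at the same depth, because poor penetration produces false negatives.
4. Follow the fill in confocal steps of about 0.3 µm, because flattened stacks can merge branches with other cells' myelin.
5. Change the entry to "myelinating" only when processes join MBP+ sheaths. Ramified, negative branches support the original entry. Rectifying NG2+/CC1− cells with sodium currents are precursors.
6. Compare your sample with fixed cord stained with anti-GFP. The fading is only qualitatively described and may differ in cord, but myelinating cells revealed solely by amplification would suggest that you are missing them.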